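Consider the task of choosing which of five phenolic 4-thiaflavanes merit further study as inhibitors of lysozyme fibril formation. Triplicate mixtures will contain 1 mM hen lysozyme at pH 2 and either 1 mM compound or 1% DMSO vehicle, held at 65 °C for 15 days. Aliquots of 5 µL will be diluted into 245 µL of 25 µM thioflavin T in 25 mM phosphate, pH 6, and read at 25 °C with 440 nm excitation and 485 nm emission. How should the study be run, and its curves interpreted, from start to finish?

Let's begin with what thioflavin T needs. It was developed for amyloid fibrils, and it relies on accessible binding sites, a reasonably transparent solution and a representative sample. Hot, acidic lysozyme makes suitable fibrils. Our fiftyfold dilution into phosphate brings the reading close to pH 6 and leaves 20 µM protein, 20 µM compound and about 25 µM dye.

Could the compounds absorb our light? Strongly coloured polyphenols can, but thiaflavanes lack their extended conjugation and should absorb mainly in the ultraviolet. Even a generous rough extinction coefficient of 1,000 per molar per centimetre at 440 nm gives an absorbance of only 0.02, costing a few percent of the signal. Oxidation could add colour, but pH 2 greatly slows phenol autoxidation.

Could they displace the dye? With compound and dye at similar concentrations, a large loss would require binding at the same sites with comparable or better affinity. Some contribution is possible, but we have no particular reason to expect it to dominate. We can check cheaply by adding heat-aged compound to finished control fibrils at the final assay concentration and reading immediately.

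So we can run the screen as proposed. We match DMSO at 1% throughout, seal the tubes against evaporation, keep agitation identical and include protein-free compound blanks. We sample at time zero and about daily, resuspending gently so settled fibrils are represented, and read after a fixed interval in dye. After subtracting blanks, we compare lag time, growth rate and plateau with the vehicle's sigmoidal curve. A longer lag suggests delayed fibril formation, while a sustained lower plateau, without a comparable drop in the addition check, indicates less fibril. We advance the compounds with the strongest delay or suppression and confirm them by microscopy or sedimentation, remembering that fewer fibrils need not mean fewer oligomers or lower toxicity.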